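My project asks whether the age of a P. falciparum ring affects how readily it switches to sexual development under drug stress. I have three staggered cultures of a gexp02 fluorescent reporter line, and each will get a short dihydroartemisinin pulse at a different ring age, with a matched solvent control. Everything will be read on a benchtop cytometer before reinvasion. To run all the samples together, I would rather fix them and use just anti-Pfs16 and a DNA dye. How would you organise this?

Read the gexp02 reporter in every arm, even if that means separate live runs. Within the treated cycle, dihydroartemisinin can make more rings become Pfs16-positive without measurably more becoming gametocytes. Antibody alone could therefore suggest a sensitive age that does not exist, and gating on low DNA content could still admit stalled asexual cells.

Use a dose that leaves most parasites alive at each age, checking this in unblocked cultures. At about 48 hours after invasion, score reporter and antibody positivity separately in aliquots held with ML10.

Carry the remaining cells forward in N-acetylglucosamine from washout on day 0. Take each arm's parasitaemia on day 1, before egress, and its Giemsa gametocytaemia on day 4, accepting only distinctly D-shaped or elongated forms. Report that gametocytaemia and 100 × gametocytaemia / day-1 parasitaemia, and look for late developers on a further smear.

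For each age, set the three treated-to-control ratios side by side. How often they disagree is poorly established. Claim induction only where reporter or morphology supports it, and describe an antibody-only rise as unconfirmed.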